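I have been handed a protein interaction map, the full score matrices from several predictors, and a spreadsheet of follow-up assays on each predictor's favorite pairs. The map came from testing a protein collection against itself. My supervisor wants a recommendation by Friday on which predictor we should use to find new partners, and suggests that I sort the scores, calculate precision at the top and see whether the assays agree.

Before I sort anything, what can count as a hit? These matrices have diagonals, so a protein binding itself counts. That is a much easier guess, since self-interactions can be tens of times denser than the rest. A predictor could fill its list with them and look excellent while giving us nobody new to study.

Would the assays catch that? No, real homodimers would confirm, and both checks would agree for the same reason. So my first job is to count self-pairs in each top list. I can't tell from a model's design how many there will be.

Then I'll strip self-pairs from the candidates and held-out positives, exclude training pairs, take equally long new lists and recompute precision. The diagonal gets its own comparison, against random and degree-ranked self-pairs.

I'll also split the spreadsheet by pair type, with counts and confidence intervals. If a predictor had hardly any pairs of different proteins tested, I must call it unvalidated until we assay its reranked list. Friday's recommendation will rest on the off-diagonal results.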